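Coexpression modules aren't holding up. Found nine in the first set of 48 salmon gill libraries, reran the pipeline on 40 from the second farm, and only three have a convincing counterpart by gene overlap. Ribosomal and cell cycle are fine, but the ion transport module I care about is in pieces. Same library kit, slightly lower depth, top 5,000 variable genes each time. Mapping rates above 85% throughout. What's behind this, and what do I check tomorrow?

Most likely, reselecting genes and reclustering split a module that is still there. Tomorrow, count how many of its genes made the second top 5,000, then run WGCNA's modulePreservation using the first farm's genes and labels, with 500 permutations. Zsummary above 10 is strong preservation, so keep the original module. Between 2 and 10 is weak to moderate.

If it scores low, compare those genes' variance between farms. Fish uniform in smolt stage or salinity give little correlation even with the pathway intact, so check records and the NKA alpha 1a and 1b isoforms.

If variance is similar, check ionocyte markers, RNA integrity and batch for sampling effects, and adjust for technical ones. Should it still split, build consensus modules and use the shared core.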